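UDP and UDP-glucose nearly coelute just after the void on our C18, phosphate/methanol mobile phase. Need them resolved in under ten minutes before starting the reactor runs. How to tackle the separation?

Add an ion-pairing reagent, since both compounds are too polar and anionic for plain C18. With tetrabutylammonium, the more highly charged UDP should elute well after UDP-glucose.

1. Start with 50 mM potassium phosphate containing 8 mM tetrabutylammonium hydrogen sulfate, adjusted to pH 6.5 after mixing, plus 10% methanol. For a 150 × 4.6 mm column, use 1 mL/min, 30 °C and 262 nm.
2. Equilibrate for at least 30 column volumes, until retention is steady. Stay isocratic to avoid slow re-equilibration.
3. Inject each standard, then a mixture including UMP and uridine, which are likely breakdown products.
4. If UDP takes over ten minutes, raise methanol by 2 to 3 percentage points at a time. If retention is weak, lower methanol, then phosphate. If the peaks are retained but close, move towards pH 7 to increase UDP's charge.
5. Check a spiked, quenched reaction mixture, because salts and magnesium can affect peak shape.

Dedicate the column to this method, as the reagent is hard to remove. Strong anion exchange with a phosphate gradient is a good fallback, while zwitterionic HILIC with ammonium acetate is better if you need MS.

For reactor samples, quench with cold methanol, spin and dilute to match the mobile phase. Avoid hot acid or alkali, which degrade UDP-glucose and can mimic conversion.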